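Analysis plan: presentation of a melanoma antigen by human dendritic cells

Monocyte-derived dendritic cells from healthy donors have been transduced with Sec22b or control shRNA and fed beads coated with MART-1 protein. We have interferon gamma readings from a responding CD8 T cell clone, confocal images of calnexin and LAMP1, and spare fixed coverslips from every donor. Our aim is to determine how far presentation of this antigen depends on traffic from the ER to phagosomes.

Before assigning any defect to ER traffic, we will plot insulin-regulated aminopeptidase (IRAP) and syntaxin 6 against remaining Sec22b in individual co-stained cells, using identical, unsaturated confocal settings within each donor. Sec22b shRNA can almost abolish the storage endosomes bearing these markers while ER and lysosome stains stay normal. Lacking IRAP is itself enough to hasten phagosome maturation and lower cross-presentation. If both markers fall with Sec22b, we will report the ER contribution as unresolved. If both hold steady, this confounder is unlikely. The evidence comes from one hairpin in mouse cells, so any loss will require confirmation by rescue.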